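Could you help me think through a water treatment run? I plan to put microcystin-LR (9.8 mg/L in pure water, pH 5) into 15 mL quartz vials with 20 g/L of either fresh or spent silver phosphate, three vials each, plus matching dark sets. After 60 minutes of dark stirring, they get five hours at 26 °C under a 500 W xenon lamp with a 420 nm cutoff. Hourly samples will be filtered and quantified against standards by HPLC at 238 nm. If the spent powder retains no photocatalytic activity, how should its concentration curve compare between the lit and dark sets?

The HPLC measures intact microcystin-LR remaining in solution. With an inactive powder, the lit and dark curves can separate only if illumination destroys the peptide by another route or changes how much is held on the solid.

Direct photolysis deserves consideration, since the lamp is intense and quartz transmits ultraviolet light. However, a molecule must absorb light to be photolysed. The conjugated diene of microcystin-LR absorbs near 238 nm, and the peptide has essentially no absorption above 420 nm, so the filter removes the wavelengths that matter. Pigments or humic substances can sensitize its breakdown, but pure water supplies neither. Opening a measurable gap would take a loss of roughly 5% or more over five hours, which is unlikely with a working cutoff filter, particularly in a dense suspension that shades its own interior.

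Adsorption could be much larger, because 20 g/L of powder is about two thousand times the mass of the peptide. It occurs in both sets, though, with the same powder, loading and dark stirring period, and any slow uptake continuing beyond the first hour should also be shared. Light would have to alter binding appreciably to separate the curves. Lamp heating is controlled by holding the run at 26 °C, and further photoreduction of an already spent, inactive surface is likely to have only a minor effect.

The lit and dark curves for the spent powder should therefore overlap within measurement scatter. Both may fall below 9.8 mg/L during the initial dark stirring, then remain roughly flat or drift down slightly together. A sustained extra decline in the lit vials would point to residual photoactivity, and the matching dark set is the right baseline for judging it.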